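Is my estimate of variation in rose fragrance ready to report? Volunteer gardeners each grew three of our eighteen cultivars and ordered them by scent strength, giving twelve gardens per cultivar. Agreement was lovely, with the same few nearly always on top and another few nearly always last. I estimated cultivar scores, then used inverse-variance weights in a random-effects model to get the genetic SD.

Those nearly unanimous placings are the warning. Ranks reveal distance only through reversals, so your strongest and faintest roses have enormous variances and barely count. Your SD is probably understated, although the order may be sound. Expect this with sparse replication once genetic SD reaches roughly double the residual SD. Check by generating rankings for your layout from true SDs above your estimate and repeating both fits. Under that ratio, around 30 gardens per cultivar usually do, but beyond it, even 100 may fall short. Keep every cultivar, and recruit more gardeners or publish just the order.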